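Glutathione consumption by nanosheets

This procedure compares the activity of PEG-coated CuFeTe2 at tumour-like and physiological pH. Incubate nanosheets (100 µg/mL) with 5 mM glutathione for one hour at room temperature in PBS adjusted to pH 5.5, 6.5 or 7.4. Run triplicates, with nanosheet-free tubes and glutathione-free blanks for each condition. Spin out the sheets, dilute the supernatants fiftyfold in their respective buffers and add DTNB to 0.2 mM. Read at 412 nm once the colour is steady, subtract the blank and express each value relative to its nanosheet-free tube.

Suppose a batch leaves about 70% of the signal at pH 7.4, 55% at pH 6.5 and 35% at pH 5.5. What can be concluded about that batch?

The batch consumes glutathione at all three pH values, and consumes more as the medium becomes more acidic. In one hour it removes about 30% at pH 7.4, 45% at pH 6.5 and 65% at pH 5.5. From a 5 mM start, that is roughly 1.5, 2.3 and 3.3 mM, or a little over twice as much at pH 5.5 as at physiological pH.

The yellow product, TNB, absorbs at 412 nm as its thiolate, so it is reasonable to ask whether acid simply weakens the colour. Its thiol pKa is about 4.5, however, so roughly 90% remains in the coloured form even at pH 5.5. More importantly, each sample is divided by a nanosheet-free tube in the same buffer. Protonation lowers both readings by the same factor and cancels in the ratio. The fiftyfold dilution into that buffer also keeps the pair at the same pH during the reading.

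DTNB reacts more slowly in acid, but waiting for a steady colour allows for that. It is also in excess, at 0.2 mM against no more than 0.1 mM glutathione, so the signal tracks the thiol remaining. The matched tubes account for spontaneous oxidation, and the blanks remove background absorbance.

Record the batch as showing acid-enhanced glutathione consumption, with greater activity at tumour-like pH and appreciable activity remaining at pH 7.4.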